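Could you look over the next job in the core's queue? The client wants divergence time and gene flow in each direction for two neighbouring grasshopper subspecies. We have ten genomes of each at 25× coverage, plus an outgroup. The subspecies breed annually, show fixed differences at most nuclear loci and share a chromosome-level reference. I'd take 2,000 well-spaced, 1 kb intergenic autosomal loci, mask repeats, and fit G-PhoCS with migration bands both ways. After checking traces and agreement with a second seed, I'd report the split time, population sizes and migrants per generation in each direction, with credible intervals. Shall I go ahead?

The data suit the question. The main danger with neighbouring subspecies is a split so recent that shared ancestral variation and migration are hard to separate, but fixed differences at most loci make that unlikely here. Against such a well-sorted background, an introgressed locus should stand out. Migration may prove low, with one or both intervals approaching zero, which would still be a useful answer.

The shared reference aligns both samples but also favours reads resembling itself, potentially trimming diversity from the more distant subspecies. At this level of divergence and 25× coverage, I would expect a small effect. Repeat masking will remove a good deal of sequence in a grasshopper, yet it also removes much of the collapsed duplication that could mimic shared variation, and 2,000 loci should leave ample information. Choosing intergenic autosomal sequence avoids the X chromosome's different population size and reduces the influence of selection. It also means the estimates describe largely neutral exchange, which is a reasonable reading of the client's request.

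The migration bands can trade off against split time, since an older split with more exchange can resemble a younger one with less. Fitting them jointly carries that uncertainty into the intervals, while your traces and second seed should expose poor mixing. Unphased genotypes are no obstacle because G-PhoCS integrates over phase, and the outgroup helps distinguish slowly mutating loci from recently shared ones. Annual breeding settles the generation time. Years and absolute population sizes will still scale with the mutation rate you adopt, but that rate cancels out of migrants per generation.

Yes, go ahead as you have described it.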